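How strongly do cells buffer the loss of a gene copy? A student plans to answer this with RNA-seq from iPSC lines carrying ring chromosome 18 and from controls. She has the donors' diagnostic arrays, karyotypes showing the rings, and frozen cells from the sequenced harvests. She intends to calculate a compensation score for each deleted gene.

Without buffering, expression relative to controls is E = C/2, where C is mean copy number. The compensation score is therefore S = 2E/C, and any error in C passes straight into it.

Using the diagnostic array sets C = 1 for deleted genes. Suppose, however, that a fraction u of cells has lost the ring and duplicated the normal homologue. Then C = 1 + u, and an entirely unbuffered gene receives a score of 1 + u, falsely suggesting compensation. Rings can also break and reseal, lowering dosage in supposedly intact regions. Neither stable donor cells nor a ring in every metaphase excludes such losses.

C must therefore come from each sequenced harvest. Run SNP copy-number arrays on the frozen cells and compare them with the donors' profiles. Since the log2 ratio is L = log2(C/2), calculate C = 2 × 2^L, correcting compression against regions of known dosage. Two copies with chromosome-wide homozygosity identify cultures that no longer test the deletion. Score the remaining lines with measured C. Never estimate C from E, because the score would then be circular.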